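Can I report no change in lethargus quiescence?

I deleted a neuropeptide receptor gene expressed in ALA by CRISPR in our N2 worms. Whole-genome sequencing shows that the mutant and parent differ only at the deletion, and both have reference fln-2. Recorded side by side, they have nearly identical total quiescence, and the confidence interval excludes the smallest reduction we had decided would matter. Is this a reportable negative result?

Yes. Normal totals mislead when a background variant hides a deficit. That happens in the stock-center ceh-17(np1) strain, which carries fln-2(ot611) and shows reduced quiescence only after outcrossing. Such a stock needs genotyping, outcrossing and a test of whether longer motion brings longer sleep.

Your sequencing already shows matched backgrounds with normal fln-2, so your comparison isolates the deletion and further crosses are unnecessary. Report the difference with its confidence interval, and conclude that the receptor is not required for normal total lethargus quiescence under your conditions.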